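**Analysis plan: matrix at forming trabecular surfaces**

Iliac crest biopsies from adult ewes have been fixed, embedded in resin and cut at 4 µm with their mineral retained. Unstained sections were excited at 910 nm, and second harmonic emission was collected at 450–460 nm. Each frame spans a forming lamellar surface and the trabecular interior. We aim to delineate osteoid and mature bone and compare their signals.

Assign both regions by registering each frame to a backscattered electron image of that same section, with osteocyte lacunae as anchors. The signal-bearing, mineral-poor band touching bone will count provisionally as deep osteoid.

Assigning the brightest pixels to mature bone risks swapping the labels. Deep osteoid should be brighter although its fibrils are far scarcer, possibly through attenuation by mineral in bone.

For similarly oriented neighboring regions outside the mineralization gradient, calculate (osteoid − background)/(bone − background). We expect values above one but, given limited prior evidence, will estimate the ratio for every ewe.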